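# Getting an unphosphorylated baseline after troponin exchange

## Does exchanging in unphosphorylated troponin remove the phosphate?

Expect it to remove only about half. In freshly skinned rat ventricular trabeculae, cardiac troponin I (cTnI) still carries about 0.9 mol Pi/mol after overnight exchange at 4 °C with ATP and subsequent handling, with either rat or human troponin. Dilution predicts (1 − fraction exchanged) × starting level, or about 0.5 for 70% exchange starting from 1.8.

Kinases that stay active during tissue preparation phosphorylate native cTnI. They may also phosphorylate the incoming protein, during cold exchange or later warmer incubations, but this hasn't been shown directly.

## How do I lower the baseline?

Apply lambda phosphatase after exchange, just before measuring. This leaves cTnI largely dephosphorylated, though it isn't proven better than earlier treatment or kinase inhibitors.

1. Mount the trabecula and wash three times in rigor buffer containing, in mM, 25 imidazole, 152.6 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT.
2. Wash three times in the same buffer with 1 mM MnCl₂ replacing EGTA.
3. Incubate in this manganese buffer with 3,000 units/mL lambda phosphatase for one hour at room temperature.
4. Wash three times for ten minutes in relaxing solution, set sarcomere length to about 2.1 μm and measure.

The phosphatase also dephosphorylates myosin-binding protein C and, in myofibrils, troponin T and the regulatory light chain. In unexchanged trabeculae, it raises pCa50 by roughly 0.1, makes the force–calcium curve shallower and slows force redevelopment. Judge any kinase effect against each trabecula's own dephosphorylated baseline.

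## How do I check whether I need it?

Run a Phos-tag cTnI Western blot of recombinant protein and of tissue before exchange, straight afterward and after a mock experiment. If phosphorylation is low after exchange and stays low, skip the phosphatase. Otherwise, treat and blot again after measuring. If you can't blot, treat.

Calculate mol Pi/mol from band intensities as (1P + 2 × 2P)/(0P + 1P + 2P). Monophosphorylated human cTnI comigrates with unphosphorylated rat cTnI, so mixed samples give only an estimate, which requires the exchanged fraction. Measure that from the differing mobility of human and rat troponin T.

## Does this apply to my preparation?

Whether phosphorylation stays high in frozen tissue, other species' muscle or ATP-free exchange isn't established, so use the same check there. Omit the phosphatase if dephosphorylating other proteins would defeat your experiment. Otherwise, if you need unphosphorylated cTnI and haven't confirmed it, dephosphorylate after exchange.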